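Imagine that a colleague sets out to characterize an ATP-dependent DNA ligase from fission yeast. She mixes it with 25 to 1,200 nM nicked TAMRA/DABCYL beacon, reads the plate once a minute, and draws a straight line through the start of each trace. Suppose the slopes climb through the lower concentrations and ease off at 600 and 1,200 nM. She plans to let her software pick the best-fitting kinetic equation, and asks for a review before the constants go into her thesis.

Most people would accept the software's likely choice, substrate inhibition, and quote a Ki. These data cannot yet support that. A beacon assay can produce a delayed fluorescence rise and declining rates from somewhere around 300 nM with no matching inhibition of unlabelled DNA on a gel. Forcing a plain hyperbola through affected points is no remedy, since it depresses Km and kcat. Whether her yeast enzyme is inhibited has to be settled at the bench.

She should first repeat the assay at 100, 225, 300, 600 and 1,200 nM, starting with 1 nM enzyme, 0.1 mM ATP and 10 mM MgCl2. Readings a minute apart can hide a lag, so she should collect them at 5-second intervals.

The same plate needs enzyme-free dilutions of nicked beacon and of a sealed standard, assembled with a single continuous strand in place of the two short ones. She should subtract the nicked calibration slope from the sealed one, using their linear regions, and divide each initial fluorescence slope by that difference to get a rate.

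The deciding step is a urea gel with quencher-free substrate over the same concentrations. She should sample early and convert each lane to an amount of product, which is fraction ligated × substrate concentration. Comparing fractions would make even ordinary saturation look like inhibition.

If product forms more slowly at high substrate on the gel as well, real inhibition deserves consideration. If gel rates are sustained, her first course is to drop the affected beacon concentrations and add points beneath them, probably across about 10–225 nM. She can then fit v = Vmax[S]/(Km + [S]) and divide Vmax by enzyme concentration for kcat. A Km close to the cutoff should send her to gel time courses. With Km comfortably below it, she should put apparent Km and kcat in the thesis, state the fitted range, and omit Ki.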